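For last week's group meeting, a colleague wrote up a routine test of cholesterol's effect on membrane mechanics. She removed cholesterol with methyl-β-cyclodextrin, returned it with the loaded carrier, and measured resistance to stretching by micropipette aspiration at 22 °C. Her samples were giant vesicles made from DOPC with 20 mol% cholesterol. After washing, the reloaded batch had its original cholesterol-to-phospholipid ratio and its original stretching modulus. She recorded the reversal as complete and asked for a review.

DOPC and cholesterol at this proportion and temperature form one uniform fluid phase, so these vesicles have no domains to rebuild. A composition check becomes misleading in red cells, where returned cholesterol can reach its original level while the rim domains fail to reappear and filtration remains impaired. Those cells need their domains counted and located by live microscopy. Here, composition is an adequate measure of restoration. She washed away the carrier, normalized cholesterol to phospholipid and compared against the starting material. Her conclusion stands, and she can report it without domain imaging.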